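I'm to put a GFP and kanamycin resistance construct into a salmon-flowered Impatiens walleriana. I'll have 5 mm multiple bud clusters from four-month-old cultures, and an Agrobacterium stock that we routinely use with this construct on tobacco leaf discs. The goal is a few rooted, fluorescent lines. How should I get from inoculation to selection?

A faulty construct is the obvious worry, but its routine use in tobacco answers that. What bothers me is that I'd naturally take tobacco's timetable along too, and apply it to quite different tissue. Under a deadline set by a quick responder, something slow looks just like something that will never respond. Prion-infected brain slices from normal mice seem undamaged if examined on a schedule adapted from faster slices, yet lose neurons weeks later.

My deadline is the move to antibiotics, which stops the bacteria. If I make it on day two or three, I could write off a transformable plant.

These clusters do need six or seven days of co-culture, though nobody knows why, and the customary period gives little or nothing. So I'll allow six days at 24°C in darkness. To restrain overgrowth, I'll put ten clusters in each 100 mm dish on filter paper with only 40 µL of inoculation medium and no agar, and watch for drying. Then they go onto 50 mg/L kanamycin and 250 mg/L carbenicillin.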